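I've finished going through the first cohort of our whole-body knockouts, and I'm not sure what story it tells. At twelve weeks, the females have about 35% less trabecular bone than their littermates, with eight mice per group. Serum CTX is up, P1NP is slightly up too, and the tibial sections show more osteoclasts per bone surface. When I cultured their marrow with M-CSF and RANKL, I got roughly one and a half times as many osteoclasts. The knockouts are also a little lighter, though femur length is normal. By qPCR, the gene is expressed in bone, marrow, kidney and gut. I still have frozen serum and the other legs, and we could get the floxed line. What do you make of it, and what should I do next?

This looks like high-turnover bone loss driven by resorption, with formation rising through coupling. The culture doesn't establish that the gene acts within the osteoclast lineage, since the mutant's hormones or stroma may have primed or expanded the precursors before harvest. With kidney and gut expression and lighter mice, a leading candidate is a mineral handling defect causing secondary hyperparathyroidism.

I'd go in this order:

1. Measure PTH, calcium, phosphate and creatinine in the frozen serum, aliquoting at the first thaw. High PTH would send me towards vitamin D metabolites, FGF23 and urinary calcium.
2. Repeat the cultures with equal numbers of stroma-free macrophages across a RANKL titration. If the difference disappears, check precursor frequency and osteoblast RANKL and OPG. If it persists, it could still be carried over from the animal. Test that by deleting in culture once you have floxed macrophages, using viral Cre or CreERT2 plus 4-hydroxytamoxifen, with matched controls and confirmed deletion. An increase then supports an intrinsic effect.
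3. Use the spare legs for cortical micro-CT and undecalcified sections, where excess osteoid would reveal a mineralisation defect.
4. Add males and a younger age to the next cohort, give calcein labels, and weigh the uteri, since low oestrogen could also explain this pattern.
5. Request the floxed line now, but let those results choose the Cre. LysM suits an intrinsic precursor effect, whereas abnormal mineral handling favours Villin or a kidney driver. Include Cre-only controls.

If breeding will be slow, reciprocal marrow chimeras can tell you whether the bone loss travels with the haematopoietic cells.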